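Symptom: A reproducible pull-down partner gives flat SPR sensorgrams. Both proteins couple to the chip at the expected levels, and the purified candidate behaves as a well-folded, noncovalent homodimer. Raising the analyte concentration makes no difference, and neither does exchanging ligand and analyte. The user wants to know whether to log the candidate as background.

Dissociate the immobilized dimer before rejecting it. On a lightly amine-coupled, low-density surface, apply 10 mM glycine for 30–60 seconds, using the mildest effective pH between 3 and 2. Return to running buffer, verify that half the immobilized response remains, and inject bait again.

This exposes the subunit interface, which bait might reach on monomers in lysate but cannot reach on dimers in either orientation. Retain specific, concentration-dependent binders. Without halving, a blank remains undecided. This cause is sparsely documented, so rule out acid-induced stickiness with unrelated proteins. Irreversibly unfolding subunits are unsuitable.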